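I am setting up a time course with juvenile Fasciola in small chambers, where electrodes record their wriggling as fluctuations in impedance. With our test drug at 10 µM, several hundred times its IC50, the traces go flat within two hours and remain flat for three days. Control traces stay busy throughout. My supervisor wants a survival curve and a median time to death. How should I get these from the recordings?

The usual approach treats the start of a flat trace as the moment of death, but a living, paralysed fluke gives the same trace. Stillness can last days without killing, even far above the IC50.

Label your existing result "time to immobilisation" and leave survival undetermined. For killing, set up parallel chambers to harvest at 2, 24, 48 and 72 hours. Wash and stain each set with fluorescein diacetate and propidium iodide, including live and killed controls. Plot 100 × green-only flukes / flukes examined against time, and quote a median only if confirmed deaths reach half.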